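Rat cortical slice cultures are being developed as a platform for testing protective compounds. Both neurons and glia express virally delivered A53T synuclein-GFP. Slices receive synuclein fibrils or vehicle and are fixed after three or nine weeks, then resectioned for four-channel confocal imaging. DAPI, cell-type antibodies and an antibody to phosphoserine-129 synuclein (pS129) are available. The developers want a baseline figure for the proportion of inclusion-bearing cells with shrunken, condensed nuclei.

The synuclein here carries its own label, so an inclusion can be seen whether or not it stains for pS129. That matters because, in seeded synuclein-GFP mice, the occasional unstained inclusion often belongs to a pyknotic cell. Whether rat slices behave likewise needs measuring.

Consider N cells with one inclusion each. Let q be the fraction lacking pS129, a their pyknosis rate, and b the rate among the rest. There are Nqa pyknotic negatives and N(1 − q)b pyknotic positives, giving an overall fraction of

P = qa + (1 − q)b.

A double-positive count returns only b, falling short by q(a − b). If, hypothetically, q = 0.05, a = 0.60 and b = 0.03, then P is nearly 0.06. Omitting one cell in twenty would hide half the pyknosis.

Time imposes another filter. With steady formation, the number of hosts visible grows with how long they survive. In strongly overexpressing mice, affected neurons last about a week while astrocytes can last months, so late samples favour astrocytes and can look healthy despite neuronal loss.

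The procedure must therefore recover q, a and b and identify the hosts.

1. Acquire DAPI, GFP, a lineage marker and pS129 at 405, 488, 561 and 640 nm, cycling GFAP, NeuN and Iba1 through consecutive sections.
2. Use transduced, vehicle-treated slices to fix size and intensity limits that exclude uniform cell bodies and presynaptic puncta.
3. Blind to pS129, sample fields and accept intense, compact or flame-shaped GFP deposits.
4. Link each somatic deposit to a nucleus in three dimensions. Rate condensation, pS129 and lineage independently, keeping unidentified cells.
5. Calculate P per donor animal, with separate rates by phosphorylation status and lineage.
6. Verify deposits, particularly negatives, using anti-GFP in another channel and ubiquitin staining, and corroborate death with TUNEL.

Comparing P with b then reveals how much a pS129 requirement would cost this platform.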